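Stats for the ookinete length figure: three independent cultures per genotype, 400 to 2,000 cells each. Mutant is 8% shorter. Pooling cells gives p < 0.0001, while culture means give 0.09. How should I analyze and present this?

Use the culture means, with n = 3 per genotype. Cells from one culture aren't independent, so pooling overstates the evidence. Use a paired t-test if the genotypes were cultured side by side in matched experiments, and Welch's test otherwise.

Show a SuperPlot, with individual cells faint and culture means prominent. Report the effect with its 95% confidence interval and exact p-value. If that remains 0.09, the data suggest shortening but don't establish it.

If the claim matters, use the between-culture variation to size a confirmatory experiment, fixing the number beforehand. More cultures from separate infections, with about 100 cells each measured blind, will help far more than extra cells.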